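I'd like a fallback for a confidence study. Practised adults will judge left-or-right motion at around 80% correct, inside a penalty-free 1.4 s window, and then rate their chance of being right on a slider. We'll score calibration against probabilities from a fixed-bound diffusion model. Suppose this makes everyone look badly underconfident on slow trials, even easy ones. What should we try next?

Start with your benchmark, which ignores a time limit that the raters know intimately. People facing such a limit probably require less and less support before committing, so their late decisions can be much worse than a constant standard implies. A rating of 50% near 1.4 s could be accurate while your model says 70%, and you would be reporting the model's error as underconfidence.

Deadlines need no penalty to have this effect. Accuracy can decline gradually to about chance, on easy trials too, with almost no omissions. The evidence varies across labs, so verify it in your sample. Tally omissions, fit observed accuracy against response time with a piecewise logistic curve, and compare the ratings with that. If misses are rare and the curve nears 50% at 1.4 s, fit a model with rising urgency, and confirm that it reproduces both before rescoring calibration.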